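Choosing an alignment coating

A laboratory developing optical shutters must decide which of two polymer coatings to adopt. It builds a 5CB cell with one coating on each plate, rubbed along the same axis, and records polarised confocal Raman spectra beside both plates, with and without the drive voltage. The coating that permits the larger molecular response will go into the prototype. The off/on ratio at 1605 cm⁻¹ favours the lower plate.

Before ranking the coatings, divide each 1605 cm⁻¹ intensity, S, by the 625 cm⁻¹ intensity, N, from the same spectrum. With polarisation along the rubbing, score each plate by R = (S_off/N_off)/(S_on/N_on).

This matters because the coatings lie at different depths. Driving the cell changes its refractive index, so the focus moves and spreads, and the signal is affected unequally at the two plates. A coating can win on raw ratios simply by being underneath. The 625 cm⁻¹ band is insensitive to polarisation and shares the sampled volume, so it registers this optical change and divides it out.

Confirm that N stays level as the polarisation is rotated on a uniformly aligned, untwisted sample, since an orientation-dependent reference invalidates the score. The optical contribution is not well characterised across cell designs, so measure it as N_off/N_on in yours.

Prefer a coating only if its advantage in R exceeds the uncertainty, including reference noise. If the scores agree, choose on other grounds, remembering that a very thin anchored layer may remain unresolved.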